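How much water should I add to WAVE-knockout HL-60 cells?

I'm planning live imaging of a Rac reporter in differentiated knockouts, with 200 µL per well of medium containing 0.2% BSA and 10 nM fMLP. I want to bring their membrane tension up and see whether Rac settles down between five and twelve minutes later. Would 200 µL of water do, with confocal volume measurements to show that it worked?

That will about double their volume, but your stacks can't tell you whether tension went up. In these knockouts, half-strength medium brings Rac into line with equally diluted wild type while producing no detectable persistent increase in tether force. Not every lab sees the same force response, so check it on your setup.

This protocol is practical, although nobody has benchmarked it against alternatives. Supplement 200 µL of deionized water with 0.2% BSA and 10 nM fMLP so that neither gets diluted. Measure volume and pull a tether with an optical trap, add the water, and revisit the same cells from 3 to 15 minutes. Give sham wells 200 µL of complete isotonic medium. Also include something known to shift force, such as latrunculin, which lowers it.

A clear rise over sham means you can keep your recipe and timing, with controls for other osmotic effects. Wide error bars or a failed positive control mean the measurement needs work. If that control responds and your confidence interval rules out a meaningful rise, add more water and measure again in cells that stay intact.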